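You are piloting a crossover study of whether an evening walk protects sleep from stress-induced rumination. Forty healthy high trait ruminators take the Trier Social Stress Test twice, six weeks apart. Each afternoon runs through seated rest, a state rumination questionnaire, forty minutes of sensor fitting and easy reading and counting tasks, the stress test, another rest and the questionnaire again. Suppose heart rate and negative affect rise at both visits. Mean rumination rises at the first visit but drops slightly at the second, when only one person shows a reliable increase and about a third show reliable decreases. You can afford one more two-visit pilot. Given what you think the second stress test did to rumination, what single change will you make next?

Look first at what the two questionnaires enclose. One follows seated rest, when a habitual ruminator has little to do but brood. The other comes after forty minutes of fitting and easy tasks, the stress test and another rest. Their difference measures the effect of that whole stretch.

Did the second test simply fail to be stressful? Heart rate and negative affect rose again, which argues against that, although people can be upset without dwelling on it afterward. Could the result be questionnaire noise? Noise should produce reliable changes in both directions, and here roughly thirteen people fell while one rose. Unsuitable participants are also unlikely, since the same people responded the first time.

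Habituation deserves more thought, because a familiar ordeal may leave less to mull over. It would readily explain a smaller rise. On its own, however, it does not explain why a third finished reliably below where they began. Relief at being finished could contribute, but that too suggests they had something on their minds at the start.

Now picture the returning participant. She sits quietly in the place where she struggled before a panel, and may well replay that performance, raising her first score. Sensor fitting, reading and counting then occupy her attention and bring rumination down. The stress test could push it up again without restoring the opening level. At the first visit she had no such memory, so the rise would have been easier to see. A harsher or novel stressor would leave this measurement problem intact.

My reading is that the second test probably raised rumination modestly, from a level you never measured. I would move the baseline block, meaning the seated rest and its questionnaire, to after the fitting and easy tasks, immediately before the stress instructions at both visits. Keep the stressor unchanged, and compare the two baselines to see whether anticipation still inflates the second. I am only moderately sure that a rise will emerge, but confident that the present scores cannot establish its absence.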